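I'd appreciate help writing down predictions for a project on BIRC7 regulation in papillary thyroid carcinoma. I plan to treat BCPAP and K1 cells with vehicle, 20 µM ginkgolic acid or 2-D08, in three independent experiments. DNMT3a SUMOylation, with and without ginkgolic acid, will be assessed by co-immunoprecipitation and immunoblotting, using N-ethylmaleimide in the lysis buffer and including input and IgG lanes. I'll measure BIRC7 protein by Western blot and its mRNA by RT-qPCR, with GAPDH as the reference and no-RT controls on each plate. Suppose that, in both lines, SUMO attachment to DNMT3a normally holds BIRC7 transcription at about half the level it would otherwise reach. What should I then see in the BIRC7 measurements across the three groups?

If SUMOylated DNMT3a holds transcription at half its unrestrained level, removing the modification completely should double it. Ginkgolic acid inhibits the SUMO E1 step and 2-D08 blocks transfer from the E2, Ubc9, so both should push BIRC7 upwards. Inhibition will probably be partial, and any repression maintained through DNA methylation may take cell divisions to fade, so I treat twofold as the approximate ceiling for this mechanism.

What else separates treated cells from vehicle controls? Both compounds have other activities, with ginkgolic acid affecting lipid metabolism and 2-D08 inhibiting some kinases. To erase the predicted rise, a side effect would have to suppress BIRC7 by up to half. That is conceivable for one drug, but the compounds are chemically unrelated, and I have no particular reason to expect both to do so in both lines. Agreement between them would make unrelated side effects an unlikely explanation, although both reduce SUMOylation globally and so cannot single out DNMT3a.

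I also wonder whether normalising to GAPDH really cancels only differences in input. It would have to shift by something approaching twofold to mimic or hide the full response. That seems unlikely in cultures that remain healthy, and it would show as a shift of about one cycle in GAPDH Ct at equal RNA input.

I would therefore predict that BIRC7 mRNA is lowest with vehicle and higher with each inhibitor in both BCPAP and K1, roughly 1.5- to 2-fold if inhibition is effective and sustained. That corresponds to a ΔΔCt of about −0.6 to −1. BIRC7 protein should rise too, probably later and not necessarily by the same factor, and I see no basis for ranking the two drugs. Alongside this, ginkgolic acid should weaken the SUMO-modified DNMT3a signal relative to total precipitated DNMT3a.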